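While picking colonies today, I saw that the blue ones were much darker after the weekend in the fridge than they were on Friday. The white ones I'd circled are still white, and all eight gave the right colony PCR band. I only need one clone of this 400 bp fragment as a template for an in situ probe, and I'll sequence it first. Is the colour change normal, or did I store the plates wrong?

That's normal, and you stored the plates correctly. The β-galactosidase in blue colonies keeps cleaving X-gal slowly in the cold, and the insoluble blue product accumulates. People often refrigerate plates deliberately to make blue and white easier to distinguish, so your whites staying white is reassuring.

Grow two or three of the positives overnight in 3 to 5 ml of LB with antibiotic, miniprep them and sequence with an M13 or other flanking vector primer. One read will cover the 400 bp, and the spares save time if the first disappoints. Keep the plate sealed and upside down at 4 °C until then, and make a glycerol stock of the one you choose.

Use the read to establish the insert's orientation too, since that decides which polymerase makes the antisense probe. Linearise at the end of the insert farthest from that promoter, using an enzyme that doesn't cut within it and leaves a 5′ overhang or blunt end, because 3′ overhangs can give spurious transcripts. If your vector has promoters on both sides, the same clone will supply the sense control.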